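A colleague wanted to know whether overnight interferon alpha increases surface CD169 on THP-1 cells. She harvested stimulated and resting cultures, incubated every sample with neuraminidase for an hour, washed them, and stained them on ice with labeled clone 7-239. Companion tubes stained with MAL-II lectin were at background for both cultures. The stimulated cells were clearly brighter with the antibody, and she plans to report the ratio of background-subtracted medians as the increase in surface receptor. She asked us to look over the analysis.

Her analysis is appropriate. The thing to ask about any comparison made with 7-239 is whether the samples carried different amounts of sialic acid when they were stained. CD169, also called Siglec-1, binds sialic acids on its own cell, and these can hinder 7-239 despite its nanomolar binding. A sample can therefore become brighter just by losing sialic acid. When sialylated cells are compared with desialylated ones, clone 7D2, which is much less affected, is the better guide to abundance.

Here, however, both cultures were digested before staining, and the lectin tubes confirm that the digestion worked in each. Any difference in sialylation that interferon might have caused was removed before the antibody arrived. Masking does not explain the brighter signal, and she has no need for a second clone or a correction.

She can finish in the ordinary way.

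1. Gate on live single cells, using the same criteria and instrument settings for both cultures.
2. Confirm from the routine titration that the antibody is not limiting on the brighter sample, and that the signal lies within the detector's linear range.
3. Take the median fluorescence of each stained sample and subtract the median of its own background control. Both tubes should have had the same Fc block, since THP-1 cells carry Fc receptors.
4. Divide the corrected stimulated value by the corrected resting value. If the resting cells are barely above background, report the two values instead, because the ratio will be unstable.
5. Repeat the calculation for each independent pair of cultures and report the spread along with the average.

She should mention the digestion in her methods, and she can describe the result as an increase in surface CD169.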